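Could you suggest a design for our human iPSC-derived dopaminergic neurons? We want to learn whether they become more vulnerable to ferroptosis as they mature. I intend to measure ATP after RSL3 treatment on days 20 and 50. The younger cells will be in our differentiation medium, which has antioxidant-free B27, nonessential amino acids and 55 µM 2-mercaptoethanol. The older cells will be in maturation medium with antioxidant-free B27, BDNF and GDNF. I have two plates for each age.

Treat both ages in one common medium without 2-mercaptoethanol (BME). At present only your younger neurons receive this thiol, and it can shield cells even from a direct GPX4 inhibitor such as RSL3. You could mistake a change of medium for an effect of maturation.

1. Inspect both recipes for further antioxidants, especially ascorbate, and leave those additives out during treatment.
2. At each age, wash the cells into the common medium, then add 55 µM BME back to half the wells. Prepare drugs in the matching medium, and check that vehicle-treated cells cope.
3. Expose both sets for 24 hours to a twofold RSL3 series running from 2 µM to subnanomolar levels.
4. Compute 100 × (treated − blank) / (vehicle − blank), with separate controls for every age and medium.
5. Compare ages using the BME-free EC50s, and verify ferroptosis through BODIPY-C11 oxidation and rescue with 1 µM liproxstatin-1.

Support for this protection comes from limited mouse work, and findings elsewhere vary. Your add-back EC50 divided by your BME-free EC50 will show whether it applies to these human neurons.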